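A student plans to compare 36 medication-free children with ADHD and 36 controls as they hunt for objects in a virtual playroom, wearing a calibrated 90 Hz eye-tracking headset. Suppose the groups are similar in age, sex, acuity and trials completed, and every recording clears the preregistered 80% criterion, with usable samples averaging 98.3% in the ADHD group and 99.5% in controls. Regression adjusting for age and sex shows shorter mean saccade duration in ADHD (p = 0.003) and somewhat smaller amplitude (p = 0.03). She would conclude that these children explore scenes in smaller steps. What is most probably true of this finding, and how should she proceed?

Could age, sex, acuity or medication explain this? I doubt it, since the design covers them. Similar trial counts argue against unequal participation. Chance is possible, but it is not my first explanation for the duration result.

Are the recordings equally good? They look so until I count what is missing. The ADHD group loses 1.7% of samples and controls lose 0.5%. That is more than a threefold difference, and the 80% criterion does nothing to balance it. More fidgeting or headset slippage could produce it.

Can so little loss matter? At 90 Hz, samples are about 11 milliseconds apart. A typical saccade spans only three to five. One missing sample can split it, clip it or get it discarded. Longer saccades are more exposed, and tracking tends to fail during large, fast movements. Velocity filters can also widen each gap. Mean duration and amplitude would then both fall. Averaging over many saccades makes even a small bias statistically convincing.

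Would truly smaller steps look different? Not very, because smaller saccades are also briefer. The stronger evidence for duration mildly suggests a detection problem, though two p values cannot settle that. If the gaps are mostly blinks during fixations, the bias could be slight. The percentages alone don't tell me.

I think the finding is more likely than not an artifact of unequal data loss, in whole or large part. She should hold the exploration claim and test this directly. I would copy the ADHD recordings' gap patterns into the control recordings, preserving gap lengths and, where possible, their timing relative to eye movements. Then I would rerun saccade detection. I would also refit the group comparison with each child's data loss as a covariate. If degraded controls reproduce the shortening, she should report a measurement effect. If the amplitude difference survives both checks, smaller steps becomes a defensible reading.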